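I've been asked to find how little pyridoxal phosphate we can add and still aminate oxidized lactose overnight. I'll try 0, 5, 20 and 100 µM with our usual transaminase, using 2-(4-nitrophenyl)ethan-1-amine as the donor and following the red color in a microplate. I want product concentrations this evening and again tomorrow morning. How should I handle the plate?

The color is a solid, so I need to control where it lands. Shaking the plate upside down lays it on the clear adhesive seal as a transparent coat. Resuspending and resealing tonight would therefore remove signal from tomorrow's total. Both times, I'll turn the plate upright and measure 440 nm through the same seal.

The response is roughly linear from 0.1 to 1.0 mM, so pyruvate standards given 24 hours to finish will supply my scale. I'll adopt the lowest cofactor dose that maintains the morning yield.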